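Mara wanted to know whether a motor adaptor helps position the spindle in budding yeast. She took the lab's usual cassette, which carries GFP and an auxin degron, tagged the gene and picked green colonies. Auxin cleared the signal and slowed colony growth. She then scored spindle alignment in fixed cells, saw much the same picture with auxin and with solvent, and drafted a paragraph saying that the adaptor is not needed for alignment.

That conclusion is premature. The GFP fusion may already be too weak to align spindles, leaving auxin nothing to take away. Growth could still respond because it may need less adaptor activity. Mara should score the untagged parent alongside. If her solvent control aligns worse, she should rebuild with just a linker, minimal degron and HA, the better starting design when live imaging is unnecessary. A separately expressed drug marker and genotyping will find clones, and an HA blot will show depletion. Size is only the likely culprit, so the replacement needs the same parental check.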